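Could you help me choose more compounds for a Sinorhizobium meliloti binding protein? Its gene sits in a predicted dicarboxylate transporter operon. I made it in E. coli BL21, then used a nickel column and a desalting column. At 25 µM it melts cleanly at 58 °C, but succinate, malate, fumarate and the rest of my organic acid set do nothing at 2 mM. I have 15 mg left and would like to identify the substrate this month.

Curves like yours can arise when the protein picks up its ligand in E. coli, which makes these acids, and keeps it through purification. Despite equilibrium predictions, even 2 mM ligand may then do nothing, where stripped protein would shift by roughly 10 °C.

Hold off on new compounds. Dialyse against four successive buffer changes with brisk stirring, then repeat your organic acid set, running untreated protein alongside. Carryover is only a possibility so far, but a lower baseline melting temperature would support it. Verify any shift of about 2 °C or more by calorimetry.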